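Confidence filters are intended to make nanopore methylation maps trustworthy, by removing doubtful calls and then any site left with too few. Average coverage hardly changes, yet many promoter sites disappear, probably because they are persistently hard to call. Unmethylated sites seem to suffer most, so the remainder may exaggerate methylation.

Purity thresholds are intended to spare wasted PCRs. However, DNA prepared from phenolic-rich roots with a soil kit can fail absorbance standards and still amplify, since the absorbing contaminants need not hinder the enzyme once diluted. In both settings, quality control removes a particular kind of valid material, and later work inherits the omission.

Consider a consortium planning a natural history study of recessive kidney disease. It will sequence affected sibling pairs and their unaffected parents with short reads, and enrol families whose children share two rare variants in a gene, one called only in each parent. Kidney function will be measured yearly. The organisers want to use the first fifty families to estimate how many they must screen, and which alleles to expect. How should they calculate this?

Both estimates rest on the survivors of an automatic gate, and will be skewed if eligible cases of one kind tend to fail it. Low-complexity sequence corresponds to the difficult promoters, and a family with an uncalled parental allele to the usable extract in the bin. Any such losses will understate eligibility, inflate the screening target and underrepresent alleles beside repeats. The evidence is too thin to supply a correction factor.

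The pilot should therefore begin with all genes in which siblings share at least two rare heterozygous coding or splice-region variants. Parental genotypes then rank and phase the pairs. A shared variant called in neither parent is very unlikely to represent two new mutations, so inspect the parents' reads before excluding it. Reads like the children's support inheritance, whereas sparse coverage settles nothing. Confirm segregation by Sanger sequencing, and calculate the screening target and allele counts from the confirmed families, listing unresolved ones separately.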